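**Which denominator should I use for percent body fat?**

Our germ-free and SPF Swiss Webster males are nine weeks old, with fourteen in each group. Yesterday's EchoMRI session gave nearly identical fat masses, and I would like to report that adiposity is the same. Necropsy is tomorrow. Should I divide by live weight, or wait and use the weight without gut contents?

Most people would first subtract the caecum from body weight, but your trouble is in the numerator. The scanner reads bulky germ-free caecal contents partly as fat, unpredictably and sometimes approaching half the reported value. Matching scans may therefore conceal leaner mice. Don't rescan with the caecum cut out either, since that can inflate the SPF values.

Tomorrow, let a labmate remove the caeca and code the carcasses. Then weigh the inguinal, visceral and interscapular brown pads blind, cutting to identical boundaries each time. Those weights, in grams, should be your headline result.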